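A chemist would naturally assume that photocatalysts are compared most fairly in one solvent. Yet the DMSO-rich mixture that dissolves hydrophobic iridium catalysts handicaps deazaflavin, which oxidises DMSO under light and consequently decomposes faster than in aqueous buffer.

Similarly, a medium used to convert fibroblasts into neurons yields few dopamine neurons from glial progenitors. These do far better in another base without the usual drug cocktail, possibly because they need less chemical help. In both cases, identical treatment makes a capable candidate look poor.

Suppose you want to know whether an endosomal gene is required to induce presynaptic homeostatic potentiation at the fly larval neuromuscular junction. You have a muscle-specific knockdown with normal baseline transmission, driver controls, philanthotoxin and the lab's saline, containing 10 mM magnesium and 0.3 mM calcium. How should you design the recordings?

Here too, candidates could share a setting that only one tolerates: the genotypes correspond to the catalysts or cells, and calcium to the solvent or medium. Some knockdowns show no potentiation at 0.3 mM yet compensate at physiological calcium, for unknown reasons. You could therefore mistake conditional expression for failed induction. Because one bath serves both stages, vary it between them as well.

1. Record both genotypes, with and without toxin, at 0.3 and 1.5 mM. Hold magnesium constant and use two-electrode voltage clamp.
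2. Compare quantal content within each genotype and concentration. Full compensation doubles it when miniatures halve.
3. Incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation argues that induction was intact.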